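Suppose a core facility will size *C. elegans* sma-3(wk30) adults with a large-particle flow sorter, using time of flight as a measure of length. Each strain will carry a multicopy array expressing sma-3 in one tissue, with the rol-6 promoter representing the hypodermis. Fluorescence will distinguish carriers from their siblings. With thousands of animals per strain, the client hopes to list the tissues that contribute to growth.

**1. Would overlapping size distributions in the rol-6 strain eliminate the hypodermis?**

No. Array-borne rol-6p::sma-3 can fail to lengthen mutants alone while improving rescue alongside pharyngeal constructs. Sorting more worms only measures that misleading negative more precisely. Whether molt-linked cycling or weak overall expression is responsible remains open.

**2. Which strains should be added?**

Make elt-3p::gfp::sma-3 the first hypodermal test, injected at 5–50 ng/μL, and expect a length gain of roughly a fifth. Add native-promoter sma-3 as the benchmark. Also prepare myo-2p::sma-3 plus marg-1p::sma-3, with and without rol-6p::sma-3, to see what the third construct contributes. Sort samples grown at 20°C at 96 and 120 hours after egg laying.

**3. Laboratories disagree about these drivers, so how should the client choose?**

Compare rol-6, elt-3 and the native promoter using the same cassette, dose and marker in several healthy lines each. Fix the cassette or array if the native control fails. Retain rol-6 if it rescues, adopt elt-3 if it succeeds where rol-6 fails, and go to the combination if neither works.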